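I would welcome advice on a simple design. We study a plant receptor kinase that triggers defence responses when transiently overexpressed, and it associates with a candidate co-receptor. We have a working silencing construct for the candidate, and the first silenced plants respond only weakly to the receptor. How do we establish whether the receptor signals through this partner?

Begin by comparing receptor amounts in silenced and control tissue before damage appears, immunoprecipitating from equal total protein. Losing a partner can lower abundance even where losing kinase activity raises it. Evidence across receptor pairs is thin, so measure yours.

Any decline leaves your weak response ambiguous. In that case, challenge the receptor with a dominant-negative co-receptor in unsilenced plants, alongside wild-type and neutral controls. Tune inocula to equalise receptor levels, then divide the receptor's phosphostain intensity by its total-protein stain intensity. Weaker defence and less phosphorylation per receptor than with the wild-type partner support your hypothesis.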